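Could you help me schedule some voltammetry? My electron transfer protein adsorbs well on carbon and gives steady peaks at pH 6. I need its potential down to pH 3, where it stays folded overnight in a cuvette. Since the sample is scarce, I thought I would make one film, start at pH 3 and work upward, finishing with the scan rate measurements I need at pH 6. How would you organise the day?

Reverse the order, and do your scan rate measurements first. Your cuvette result describes dissolved protein. On carbon, the same acidity may inactivate it for good, apparently by distorting molecules that remain attached. Starting at pH 3 could cost you the whole series.

Next, prepare a small, separate film for each lower pH, moving down about half a unit at a time. Scan it at 6, at the test value, and at 6 again. Subtract baselines and divide the last peak area by the first. Give another film the same transfers entirely at pH 6 to measure ordinary losses.

Accept potentials where the wave stays clear and recovery matches that control. If the peaks collapse, do not fit what remains, and retire any film that fails to recover. Persistent loss under a dialysis membrane and with added salt, despite normal solution spectra, points to the surface.

Some proteins tolerate these steps well, so yours may reach pH 3. You will need to check again if you change electrode material.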